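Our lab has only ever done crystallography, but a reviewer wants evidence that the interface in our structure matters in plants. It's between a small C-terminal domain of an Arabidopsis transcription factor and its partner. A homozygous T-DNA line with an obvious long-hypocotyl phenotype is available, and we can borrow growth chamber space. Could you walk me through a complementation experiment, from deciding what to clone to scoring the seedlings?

Transform the T-DNA line with either the wild-type gene or interface mutants, and compare hypocotyl rescue. First confirm the genotype and that the allele is recessive.

Clone the genomic gene with about 2 kb of native promoter, since overexpression can mask weakened binding. Tag the N terminus, away from your interface. Choose two or three interface substitutions, checking with purified protein that they disrupt binding but preserve folding. Because a mutated domain can sometimes do more harm than a missing one, also include a domain deletion if it preserves folding and core activity, replacing any lost nuclear localization signal. Use a binary vector with a marker the line lacks; seed fluorescence is especially convenient.

Floral dip with Agrobacterium GV3101 at an OD600 near 0.8 in 5% sucrose and 0.02 to 0.05% Silwet L-77. Select about twenty T1 plants per construct, keep lines segregating 3:1 in T2, and take at least three with comparable protein levels to homozygous T3. Allow eight to ten months, though T2 seedlings give an early answer.

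Sow sterilized, similarly aged seed on half-strength MS agar without sucrose, including wild type and the untransformed mutant. Chill for three days at 4°C, then grow for five days at 22°C under the light condition reported for your phenotype, with a dark control. Pilot this now, because bright light can hide differences.

Photograph and measure about thirty seedlings per line blind in ImageJ, in three experiments, treating independent lines as replicates. Failed rescue despite normal nuclear protein, ideally with lost partner co-immunoprecipitation, supports your interface. If a substitution rescues worse than the deletion, lost binding cannot explain the extra defect, so check by fractionation that the protein reaches chromatin.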